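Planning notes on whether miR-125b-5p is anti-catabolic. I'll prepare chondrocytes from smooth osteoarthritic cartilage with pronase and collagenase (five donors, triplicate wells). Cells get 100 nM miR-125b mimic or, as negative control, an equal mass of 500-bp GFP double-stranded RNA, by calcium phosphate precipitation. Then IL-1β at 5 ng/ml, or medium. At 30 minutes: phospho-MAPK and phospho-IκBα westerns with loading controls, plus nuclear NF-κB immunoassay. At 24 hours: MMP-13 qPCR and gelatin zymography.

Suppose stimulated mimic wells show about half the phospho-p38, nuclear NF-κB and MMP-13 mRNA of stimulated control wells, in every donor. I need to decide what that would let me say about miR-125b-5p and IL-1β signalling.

That result would not show that miR-125b-5p dampens IL-1β signalling, because my negative control is itself inflammatory. Mammalian cells sense 500-bp double-stranded RNA through PKR, TLR3 and the RIG-I family, whatever its sequence. These activate p38 and NF-κB and can induce MMP-13, while a roughly 22-bp mimic largely escapes them. A twofold gap could therefore arise entirely from raised control values, and it would repeat in every donor.

Could calcium phosphate contribute too? Both arms receive it, so it is unlikely to create the gap. General effects of 100 nM small RNA remain unmatched, but the same fix covers them.

The medium-only wells might reveal the problem as raised baseline signalling in controls. Subtracting that baseline wouldn't rescue the comparison, since RNA sensing can also change the response to IL-1β.

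I'll substitute a non-targeting duplex of matched length and chemistry at 100 nM, and add mock-transfected wells. If the halving holds against both, I can say that raising miR-125b-5p dampens IL-1β signalling and MMP-13 induction in these cells.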